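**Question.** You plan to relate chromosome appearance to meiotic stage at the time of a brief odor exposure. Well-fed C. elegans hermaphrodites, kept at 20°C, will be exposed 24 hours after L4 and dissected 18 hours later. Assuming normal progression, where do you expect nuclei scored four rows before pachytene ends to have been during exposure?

**Model answer.** Reconstructing a past position requires a rate learned from other cases, and estimates drift toward whatever those cases were like. Thus rejection of HIV antibodies in macaques can exaggerate the risk for other antibodies, possibly because the HIV ones are exceptionally mutated.

Here, the conventional row per hour includes faster, younger nuclei. It gives row 22 from the end, assigning any effect to too early a point in pachytene.

Because nuclei slow from 1.2 rows per hour to 0.79 in mid-pachytene and 0.57 in late pachytene, work backward region by region. Rows 4 to 12 consume 8 ÷ 0.57 = 14 hours. The remaining four hours cover about three rows. Expect row 15, in mid-pachytene, and verify both local speeds by following photoconverted nuclei.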